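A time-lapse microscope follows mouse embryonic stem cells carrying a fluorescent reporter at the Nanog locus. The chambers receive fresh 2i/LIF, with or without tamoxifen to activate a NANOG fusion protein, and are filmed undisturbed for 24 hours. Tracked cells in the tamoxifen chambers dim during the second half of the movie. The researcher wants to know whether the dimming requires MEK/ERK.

**Does the movie establish ERK independence?**

No. With CHIR99021 present, phosphorylated ERK can reappear about 8 hours after feeding, before these cells dim.

**What should be filmed next?**

Film induced and uninduced cells adapted for two passages to serum/LIF plus 1 µM PD0325901 alone, which maintains suppression. Confirm NANOG activation, and calculate 1 − (induced/uninduced) from background-subtracted median intensities in three biological replicates.

**What would indicate dependence?**

Dimming would disappear under sustained suppression while persisting in 2i. Labs disagree about the rebound, so blot phosphorylated ERK from parallel chambers in both media throughout filming.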